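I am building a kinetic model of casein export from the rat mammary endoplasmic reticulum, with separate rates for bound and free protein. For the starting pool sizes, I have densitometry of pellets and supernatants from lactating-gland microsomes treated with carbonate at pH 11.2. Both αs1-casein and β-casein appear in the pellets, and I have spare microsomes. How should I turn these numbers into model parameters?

Remeasure the pools before fitting, because your pellets probably include free casein. Carbonate empties these organelles incompletely, and the minor residue could give your model a spurious bound β-casein compartment. Neither flotation nor adding saponin, DTT and 1 M KCl removes that error.

The decisive change is a buffer that takes casein micelles apart while saponin opens the membrane. Use 20 mM EDTA, 150 mM NaCl, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin in 25 mM HEPES-KOH pH 7.4, plus protease inhibitors. Do not increase the Tween, since 1% strips some bound αs1-casein.

Hold 100 µg of microsomal protein in 250 µl for half an hour at 4°C. Centrifuge for an hour at 110,000 g, wash in 10 mM HEPES pH 7.4 and centrifuge again. Against an unpermeabilised sample, confirm that calnexin stays and essentially all protein disulfide isomerase leaves.

Then calculate each bound fraction as pellet divided by pellet plus supernatant, correcting for loading. Expect roughly a fifth or slightly less for αs1-casein and almost nothing for β-casein. Extraction can disrupt weak binding, so also test larger pools in your model.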